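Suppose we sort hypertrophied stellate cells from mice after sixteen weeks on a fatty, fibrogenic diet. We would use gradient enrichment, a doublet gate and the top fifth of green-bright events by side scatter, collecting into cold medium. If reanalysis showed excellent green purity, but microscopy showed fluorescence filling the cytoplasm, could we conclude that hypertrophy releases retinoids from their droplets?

You would be generalising from one tail of a distribution. When that tail is chosen by a proxy, it can be rich in damaged objects, and confirming that they still bear the label says nothing about their condition.

Your top fifth is where opaque, diffusely glowing stellate cells predominate after sorting. They may be dead or injured by the procedure, although that remains a hypothesis. You would risk crediting hypertrophy with an appearance that your gate selected, while discarding many cells with distinct droplets.

Put a ceiling on side scatter and collect the medium band instead. Switch that axis to linear so that the bands separate, and use 561 nm scatter if you can. Score 100–200 cells per band by phase contrast and green fluorescence, placing the ceiling where opaque cells become the majority. Expect only about half to be intact even below it, and test for retinoid release in unsorted cells or liver sections, since choosing only intact cells would prejudge the answer.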